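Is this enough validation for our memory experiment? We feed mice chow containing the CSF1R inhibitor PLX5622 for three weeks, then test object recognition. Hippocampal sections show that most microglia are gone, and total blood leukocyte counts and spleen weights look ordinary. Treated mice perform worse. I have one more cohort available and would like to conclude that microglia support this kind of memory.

The usual routine is to find a dose that clears the brain and then inspect blood and spleen, but that misses losses in organs nobody collected. Your drug travels throughout the body, and many peripheral macrophages depend on CSF1R.

Genetic targeting has the same weakness. Adult lung interstitial macrophages express Tmem119 and Cx3cr1, and when those genes jointly drive the diphtheria toxin receptor, the lung cells go at something like a tenth of the dose that lowers microglia. Don't apply that number to chow. Find out which cells respond first in your own animals.

1. Search a body-wide atlas for Csf1r and build your tissue list from it. This matters most, since no later analysis can rescue an uncollected organ. Expect to include lung, liver, gut and peritoneum.

2. Rank populations by present expression, confirming by staining if needed. Lineage labels can reflect expression that ended long ago.

3. Feed control chow, your current concentration, and lower ones, such as a third and a tenth of it.

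4. Sample brain and periphery from the same mice on days 1, 3 and 7 and at behavioral testing. An endpoint alone cannot show what disappeared first.

5. Resolve the lung populations. From live CD45-positive cells, remove the F4/80-positive, CD11c-high alveolar macrophages. Gate low-side-scatter cells carrying CD11b and F4/80, then divide them into CD64-positive interstitial macrophages and CD64-negative monocytes. Split these by CD206 and Ly6C respectively, and count neutrophils and eosinophils for inflammation.

6. Compare cells per organ across doses, because percentages shift when neighboring populations change.

7. If some concentration depletes peripheral macrophages while leaving microglia intact throughout, include it in the memory test. A deficit there argues against microglia being the whole explanation, though it won't address other high-dose effects.

There may be no such concentration. In that case, report an effect of systemic CSF1R inhibition. Finding lung depletion would not itself show that lung cells affect memory.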